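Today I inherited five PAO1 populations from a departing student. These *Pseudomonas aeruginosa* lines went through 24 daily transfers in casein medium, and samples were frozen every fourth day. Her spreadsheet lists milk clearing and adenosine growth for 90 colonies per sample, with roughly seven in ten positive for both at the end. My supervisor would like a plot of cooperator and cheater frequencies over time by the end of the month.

The double positives are where I need to spend my effort. Milk mainly reports LasB and adenosine reports LasR, but living on casein also takes the secreted aminopeptidase PaAP, which needs RpoS as well. An rpoS mutant passes both existing tests while exploiting producers. That could put as much as a quarter of a late population in the wrong column.

First, I'll replicate fresh colonies onto three media at 37°C, beside wild-type, lasR and rpoS controls:

- Quarter-strength LB agar with 4% skim milk gets read at 18 hours.
- M9 agar with 0.1% adenosine as sole carbon source gets read at 48 hours.
- Ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) as sole nitrogen source gets read at 24 hours. This is the plate that rpoS mutants fail.

Next come provisional calls, with marginal growth scored negative. Triple positives are cooperators. Milk-positive, NAG-negative colonies are rpoS-type cheaters regardless of adenosine. Those positive only on NAG are lasR-type, and triple negatives are doubly deficient. Those failing only adenosine are intermediates, and anything else gets repeated.

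Then I'll check every class, cooperators included. Unclear isolates and some positives go into liquid NAG at OD600 0.05 for 18 hours. Wild type should reach about 1.3 and nulls stay under 0.1, while a low value can expose a partial mutant that passed on agar.

Representatives also get 24 hours alone on casein, giving m = ln(final CFU/initial CFU)/time, and 24 hours as marked competitors against a cooperator at 1:99. I'll require poor solo growth plus w = m(isolate)/m(cooperator) above 1. Sequencing rpoS, lasR and psdR in a subset will check the calls and let me match competitors for psdR, whose nonsocial uptake mutations can fix within days. NAG is a thinly tested proxy with no known mechanism, so these checks matter.

My plot will sum the three cheater classes and show intermediates separately.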